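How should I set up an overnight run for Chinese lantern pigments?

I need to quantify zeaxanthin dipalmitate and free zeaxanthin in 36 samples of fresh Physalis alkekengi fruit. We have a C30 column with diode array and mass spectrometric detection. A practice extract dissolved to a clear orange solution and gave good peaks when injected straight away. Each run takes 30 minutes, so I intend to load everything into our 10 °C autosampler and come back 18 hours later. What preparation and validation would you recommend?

The change that matters most is to set the autosampler to 20 °C. In a cold tray, zeaxanthin dipalmitate can lose roughly a tenth of its signal per hour, even with methyl tert-butyl ether (MTBE) in the solvent. Your later samples could read less than half their true value. The likely cause is slow crystallization, which neither amber vials nor antioxidants prevent, and an immediate injection will not reveal it.

1. Extract about 80 mg of fresh fruit per mL of 2:1 ethanol:hexane. Going above 150 mg/mL risks saturation. Include 0.1–0.2% butylated hydroxytoluene to control oxidation.
2. Partition with water and hexane, collect the upper layer, and re-extract with hexane.
3. Dry the combined hexane layers under nitrogen and store them dry at −20 °C.
4. Just before the run, dissolve the residue from each 50 mg of fruit in 0.3 mL of MTBE, add 0.6 mL of ethanol, and filter. Skimping on MTBE lowers the diester signal.
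5. Load at 20 °C. If the diester dominates, also inject a tenfold dilution to avoid saturating the detector.

Before assessing repeatability, inject your richest extract as soon as it enters the tray and then hourly for 18 hours. Regress each compound's area on time. Drift in percent per hour is 100 × slope / intercept.

A falling diester beside steady free zeaxanthin suggests precipitation, and a matching fall at 450 nm argues against ionization drift. Bring the vial to room temperature, mix, and reinject. If the signal returns, use a warmer tray, dilute, or add as much MTBE as peak shape permits.

With drift removed, set separate trend and scatter limits from your own data. Do not assume 5% precision, since mass spectrometric areas may scatter by around 20%, with absorbance somewhat tighter.

Crystallization remains an inference, and the rate probably depends on concentration, solvent, and matrix. Stability beyond about a day is unestablished, so extend the check if your queue grows.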